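Apparatus can keep a share of whatever passes through it. Weak attractions add up over a surface, and when the substance is scarce, that share can be large.

Tobacco chemists meet this when they pipe aerosol from heated sticks through tubing and a filter to an analyser. Stick after stick, nicotine can read lower and arrive later, probably because accumulating condensate soaks it up. The instrument reports only what reaches it, so the yield looks too small.

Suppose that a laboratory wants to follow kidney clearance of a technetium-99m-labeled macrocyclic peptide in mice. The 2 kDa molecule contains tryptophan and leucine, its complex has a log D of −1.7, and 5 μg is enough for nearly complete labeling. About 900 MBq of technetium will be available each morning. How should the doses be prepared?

Here too, a trace of material must touch a surface on its way to being used, and what lingers there never arrives. The surface is the reaction vial, and the shortfall would be in the syringes. Chromatography would miss it, since it samples only liquid. The tobacco chemist can start with a clean path, but a peptide can stick to clean glass.

That log D indicates a strong preference for water, yet greasy residues can still grip. At 5 μg, ordinary glass can retain over 80% of such a tracer, although the evidence is thin. Start instead with silanized glass and 15 μg of peptide, the unlabeled surplus serving as carrier. With 900 MBq, that gives 120 GBq/μmol. Modest carrier need not spoil imaging, as tumor uptake can peak at intermediate molar activity, but check its effect on clearance separately. Before booking animals, assay the withdrawn liquid and the emptied vial to learn how much you can deliver.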